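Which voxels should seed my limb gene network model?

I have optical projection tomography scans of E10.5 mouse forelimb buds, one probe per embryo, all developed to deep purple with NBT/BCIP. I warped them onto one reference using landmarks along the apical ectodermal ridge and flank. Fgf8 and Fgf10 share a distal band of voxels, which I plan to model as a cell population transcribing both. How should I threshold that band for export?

Hold off on exporting it, because that population may not exist. Heavy precipitate blocks the autofluorescence that shows the ridge, so your Fgf8 specimens lost their landmarks just where the signal sits. You might expect the warp to throw that signal outside the bud. In practice it lands in the mesenchyme, on top of Fgf10. Thresholding cannot restore its tissue of origin, and a median across embryos keeps any error they share.

Rebuild the input as follows.

1. Detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde to limit background.
2. Landmark the now visible ridge, fit a thin-plate spline to the anatomy, check the fit, and apply it to the signal.
3. Map a ridge-only and a mesenchyme-only marker. Treat any overlap about as deep as theirs as unresolved.
4. Require double labelling in one specimen before adding a coexpressing cell type.

Expect some overlap to survive, since warping cannot reliably separate touching layers. Give the model distinct ectodermal and mesenchymal compartments, and assign genes to them from sections.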